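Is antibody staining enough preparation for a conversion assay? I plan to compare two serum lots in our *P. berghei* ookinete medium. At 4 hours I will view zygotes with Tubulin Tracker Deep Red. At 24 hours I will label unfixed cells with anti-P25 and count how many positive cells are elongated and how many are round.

Yes, it is. Extra preparation matters when you want Tubulin Tracker to reach microtubules inside mature ookinetes, whose membrane largely excludes it. That calls for a brief lysophosphatidylcholine treatment, initially checked against untreated cells because labs get different results.

Your 24-hour count uses only surface P25 and cell outline, and neither requires dye entry. Your 4-hour zygotes take up the tubulin dye directly. Stain as planned without permeabilizing, and compare the serum lots by dividing elongated P25-positive cells by all P25-positive cells.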